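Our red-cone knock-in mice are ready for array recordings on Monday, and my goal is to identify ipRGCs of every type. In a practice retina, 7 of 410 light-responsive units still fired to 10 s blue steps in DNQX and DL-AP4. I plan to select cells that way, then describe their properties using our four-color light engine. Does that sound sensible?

Use the light engine to find cells too. Blockade catches roughly a third of putative ipRGCs, probably mostly M1, as weak melanopsin currents may not trigger spikes alone.

Before adding drugs, interleave 10 s steps of cone-matched spectra, high and low for melanopsin, both saturating rods. Select units firing more late in the high step (p < 0.0025) without a matching onset difference. Then run blockade and keep positives from either test, because they identify largely different cells. Experience varies between labs, so measure your false-positive rate in melanopsin-knockout retinas.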